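A lipid chemist would naturally assume that ceramides stay with phospholipids in watery methanol when hexane is used to wash out fat. In fact, some leave with the hexane, and more leave as the water content rises. The remaining extract understates ceramides relative to phospholipids.

The general point is that a separation can divide the wanted material itself, changing its proportions as well as its amount.

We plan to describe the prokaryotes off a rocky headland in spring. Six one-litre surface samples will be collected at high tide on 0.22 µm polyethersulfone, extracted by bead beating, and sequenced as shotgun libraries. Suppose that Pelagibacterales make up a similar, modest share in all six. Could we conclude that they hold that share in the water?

Match the parts before answering.

| Lipid cleanup | Seawater survey |
|---|---|
| Sorting by solubility | Sorting by size and shape |
| Discarded hexane | Discarded filtrate |
| Phospholipids, which stay | Larger cells, which are caught |
| Ceramides, which partly leave | Small or slender cells, which partly pass |

The match predicts an underestimate of small-celled groups in all six samples, so their agreement offers no protection. We could conclude only that this is their share of the sequenced, retained material.

Which cells escape is a matter of marine observation. About a tenth of coastal prokaryotes commonly pass, 9-15% with polyethersulfone, and the filtrate is enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. Proportions suffer more than the list of abundant taxa.

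Count whole water and filtrate for each batch, including dim cells. Collect the filtrate's cells on a 0.1 µm filter, sequence them too, and report both fractions with their cell counts.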